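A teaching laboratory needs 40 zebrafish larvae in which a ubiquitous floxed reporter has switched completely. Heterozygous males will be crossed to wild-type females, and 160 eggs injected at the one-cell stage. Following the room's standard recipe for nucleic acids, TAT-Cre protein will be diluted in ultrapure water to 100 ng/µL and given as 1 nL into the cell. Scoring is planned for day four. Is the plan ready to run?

One recipe is serving two kinds of material, only one of which the embryo can multiply. An injected message is translated again and again, but an injected enzyme is never topped up. This is probably why amounts that suit the former can be far too small for the latter.

The recipe delivers 100 pg of protein, which produces no detectable recombination. The class would receive healthy, unswitched larvae and might conclude that the enzyme was dead.

The plan needs ten times the dose, about 1 ng. Check the mass concentration of the lot and dilute it on ice that morning to 1 µg/µL, keeping the volume at 1 nL. If calibration is uncertain, lean towards 2 ng, since 0.5 ng leaves most larvae mosaic and toxicity is evident only at 10 ng, although its onset is unmapped.

The egg number can stand. About 80 of the 160 will be carriers, and roughly two thirds of those, some 50 larvae, should be healthy and fully converted. Select those with even new colour and none of the original.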